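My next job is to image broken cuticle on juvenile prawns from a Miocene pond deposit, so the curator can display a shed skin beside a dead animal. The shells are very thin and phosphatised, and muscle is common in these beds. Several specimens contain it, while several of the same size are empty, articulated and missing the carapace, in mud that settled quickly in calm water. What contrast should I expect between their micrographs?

There may be none. Lobster practice would have me expect inner endocuticle laminae only in the dead animals, but thin-shelled prawn moults can retain even the finest of them. That rests on qualitative evidence from adults of a single freshwater species, so I can't assume it for these juveniles. Still, choosing the best-laminated specimen as our "dead animal" could put two skins in the case.

Muscle is a workable basis for choosing, although its accuracy is unmeasured. Body muscle marks a carcass. The empty specimens are probable moults, supported by their lost carapaces in this quiet, quickly covered setting.

Before a caption mentions layers, I'll take three to five of each kind from the same beds, image existing breaks at matching positions by electron microscopy, and score the inner laminae with identities hidden. If only the moults consistently lack them, I'll confirm that on more specimens and use it as support. Otherwise, lamination-only specimens stay unassigned.

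For now, I'll offer the curator one prawn with visible muscle and one empty one labelled "probably a shed skin".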